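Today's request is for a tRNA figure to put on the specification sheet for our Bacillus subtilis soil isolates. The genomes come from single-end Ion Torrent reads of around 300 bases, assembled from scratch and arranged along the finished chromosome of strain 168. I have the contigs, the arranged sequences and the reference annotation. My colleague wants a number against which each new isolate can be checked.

Repeats longer than a read tend to drop out of these drafts whole, taking their tRNAs with them, and extra depth does not bring them back. The count for 168 will therefore be much too high. I will subtract every tRNA in its rRNA operons and long repetitive arrays, keeping no token copies. E. coli K-12 loses about half, but I cannot assume that fraction for Bacillus. I will check my estimate against our contig breaks and centre the specification on the median of several trusted drafts processed identically.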